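A cell biologist would naturally assume that leukaemia cells lacking mature surface markers have failed to differentiate. Yet HL60 cells given an inhibitor of lipid attachment to proteins still run their differentiation gene programme. The markers probably go missing because transport to the surface needs those modified proteins.

Similarly, a luciferase sensor for a DNA damage polymer dims at high peroxide doses although the polymer is present, possibly because oxidation disrupts light production. In both cases, the condition being tested seems to interfere with the means of observing it.

Keep this in mind when booking image analysis with us.

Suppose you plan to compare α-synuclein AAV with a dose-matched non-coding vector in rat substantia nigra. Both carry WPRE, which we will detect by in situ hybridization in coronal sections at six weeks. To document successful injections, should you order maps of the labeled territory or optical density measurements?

Your experimental variable also reaches into the readout. Like a marker awaiting transport, WPRE RNA depends on cellular handling, and without an open reading frame it probably stays nuclear or breaks down sooner. Good control injections could be scored as poor ones.

Order the maps. Null signal tends to be weak and punctate, whereas coding signal fills cells and is denser despite neuron loss. Although changing the peroxide dose rescues the sensor, raising the null dose may only add gliosis. We will set detection to include isolated puncta and report the fraction of the nigra within the labeled territory. For quantitative confirmation, supply tissue for vector DNA measurement, collected before degeneration.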